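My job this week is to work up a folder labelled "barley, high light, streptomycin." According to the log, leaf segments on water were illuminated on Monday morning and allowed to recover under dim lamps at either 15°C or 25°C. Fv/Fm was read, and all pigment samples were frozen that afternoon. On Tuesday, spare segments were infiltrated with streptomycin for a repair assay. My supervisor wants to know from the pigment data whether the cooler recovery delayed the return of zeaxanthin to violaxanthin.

The folder's label makes the order of events worth a look. When streptomycin is inside a recovering leaf, it can hold back epoxidation, despite the epoxidase being a nuclear gene product. Agreement in Fv/Fm would not rule that out, since the slowdown may follow interrupted repair without any visible increase in photoinhibition.

But my samples were frozen on Monday, and the drug was first used on Tuesday. It cannot have influenced their pigments. I can treat this as an ordinary temperature comparison.

I'll take the calibrated amounts of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) and work out the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), for every sample. Next I'll confirm that the two groups entered recovery at similar values. Then I'll compare their declines over the same interval, estimating uncertainty from independent plants.

If the decline is slower at 15°C, I'll tell my supervisor that cooling delayed reconversion. Monday's data are enough to answer the question, and Tuesday's assay can be written up separately.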